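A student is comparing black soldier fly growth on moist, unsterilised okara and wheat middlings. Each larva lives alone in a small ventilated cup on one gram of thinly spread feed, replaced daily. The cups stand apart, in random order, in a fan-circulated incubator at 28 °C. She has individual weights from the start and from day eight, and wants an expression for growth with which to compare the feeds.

Start with what sets a larva's temperature. Heat production scales with feed volume and heat loss with surface area, so bulk feeds can warm on different schedules and confound a diet comparison. One thinly spread gram sheds heat readily, so both groups stay close to incubator temperature and the usual calculation applies.

If weight W increases at relative rate r, then dW/dt = rW. Integrating gives average growth, in percent per day, as 100 × ln(final weight / starting weight) / 8. Calculate this for each larva and compare the feeds with cups as replicates.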